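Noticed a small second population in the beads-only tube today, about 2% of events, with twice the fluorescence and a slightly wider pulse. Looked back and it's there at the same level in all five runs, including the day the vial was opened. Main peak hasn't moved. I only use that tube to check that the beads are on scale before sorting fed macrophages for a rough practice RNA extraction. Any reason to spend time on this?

No, those are almost certainly bead doublets. Two beads passing through the laser together give twice the fluorescence and a wider pulse, and 2% is unremarkable. With the same fraction since the vial was opened and a steady main peak, there's no sign that the beads or instrument are changing.

The tube is doing its job as a scale check, and a few paired beads won't matter to a practice RNA extraction. Vortex the stock as usual, keep your normal singlet gate on the macrophages and go ahead with the sort.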